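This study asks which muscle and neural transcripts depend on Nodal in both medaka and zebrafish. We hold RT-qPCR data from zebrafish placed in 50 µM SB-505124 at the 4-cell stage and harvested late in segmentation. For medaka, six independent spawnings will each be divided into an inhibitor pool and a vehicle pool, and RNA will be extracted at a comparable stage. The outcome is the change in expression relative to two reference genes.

The two species will be matched on phenotype, with a separate exposure schedule for each. In medaka, this inhibitor causes disintegration when applied ahead of the blastula stage. Pools treated at four cells would therefore risk yielding RNA from dying tissue, which could be misread as a loss of Nodal-dependent expression.

**Treatment.** Eggs will develop untreated in their chorions at 28 °C until morphology shows stages 10–11, usually 6–8 hours after fertilization. Before gastrulation starts, they will enter continuous 7.5 µM inhibitor, made with 6 µL of 5 mM stock per 4 mL, or vehicle.

**Sample acceptance.** Disintegrated embryos will be counted and omitted from extraction. Treated pools should display missing somites and gross central nervous system defects, commonly with cyclopia.

**Calculation.** ΔCt is target Ct minus mean reference Ct. Within each spawning, vehicle ΔCt minus treated ΔCt estimates the log2 fold change, assuming near-perfect amplification efficiency.

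**Preliminary check.** Evidence for this regimen is confined to one strain. We will first cross several starting stages with several doses, then adopt a stage that preserves survival and the lowest dose that reliably produces defects.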